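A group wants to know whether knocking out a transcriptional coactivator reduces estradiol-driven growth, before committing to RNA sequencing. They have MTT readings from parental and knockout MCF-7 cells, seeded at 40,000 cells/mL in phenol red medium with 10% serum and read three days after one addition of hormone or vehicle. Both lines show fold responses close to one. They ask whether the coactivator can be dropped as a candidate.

Start with what each well measures: R = (treated − blank)/(vehicle − blank). The coactivator's contribution is judged from R(knockout)/R(parental).

Now suppose each cell secretes growth-promoting factors that blunt the estradiol response. Their concentration rises roughly with cell density multiplied by time since the medium was removed. As it rises, both values of R approach one. Their ratio then approaches one whether or not the coactivator matters, so these data cannot eliminate it.

The remedy is to reduce both density and time. Extra hormone changes neither, and topping up leaves the factors present. Seed near 10,000 cells/mL and allow overnight attachment. Replace all medium with fresh, warm medium containing 1 nM estradiol or matched solvent, then repeat every 24 hours in every well.

Compare genotypes only once subconfluent parental cells respond clearly, using each line's own vehicle. The factors are unidentified and the evidence is limited, so check against unchanged wells at two densities and two times, and confirm the differences by counting cells.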